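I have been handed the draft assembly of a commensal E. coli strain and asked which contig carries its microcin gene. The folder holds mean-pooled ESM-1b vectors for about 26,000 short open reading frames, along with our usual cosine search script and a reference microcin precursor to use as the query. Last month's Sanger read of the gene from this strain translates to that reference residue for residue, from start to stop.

Is cosine safe here? It can lose divergent relatives among a genome's worth of candidates, and for those I would rank unnormalized vectors by Manhattan distance, checking with known members because labs' experiences vary. But my target is identical to my query. The same sequence gives the same vector, so its cosine similarity will be 1, the maximum, however many competitors there are. I will run the script as it stands, confirm that the top hit matches the Sanger translation, and read off its contig.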